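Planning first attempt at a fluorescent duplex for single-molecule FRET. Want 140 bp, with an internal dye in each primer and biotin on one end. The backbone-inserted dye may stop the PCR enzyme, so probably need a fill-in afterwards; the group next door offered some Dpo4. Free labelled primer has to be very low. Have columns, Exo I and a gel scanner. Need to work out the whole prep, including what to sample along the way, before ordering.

I'd do PCR, Dpo4 fill-in and Exo I, with a column after each, then native PAGE, because Exo I can stall at the dye and leave fluorescent stubs. Order HPLC-purified primers, one with 5′ biotin, with about 20 nucleotides 3′ of each dye. Check the geometry first, since dyes near opposite ends won't give FRET unless the DNA loops or wraps. If backbone insertion isn't essential, dyes on amino-modified dT usually avoid the fill-in.

Run eight 50 µL reactions with a proofreading polymerase and 0.25 µM primers for 25 to 30 cycles. Column-purify, then try 0.2 to 1 µM Dpo4 with 200 µM dNTPs and 5 mM magnesium at 55 °C for an hour, piloting a time course. Column-purify again immediately, since at 37 °C Dpo4 can extend leftover primers into dimers that Exo I can't digest. Skip this cleanup only if primers are undetectable on a denaturing gel. Add 20 U of Exo I per 50 µL in 1x reaction buffer for 30 minutes at 37 °C, then go straight to the column without heating, which could melt the duplex.

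Run the product on 6 to 8% native PAGE, cut out the doubly labelled 140 bp band, soak it overnight in the dark in TE with 50 mM NaCl, and concentrate.

Save aliquots after every step and scan both channels before staining, with primer-only lanes alongside. Native gels reveal free primer and dimers, while denaturing gels show whether fill-in has lengthened the stalled strands. Finally, confirm the biotin with a streptavidin shift, and overload one lane to catch traces of primer.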